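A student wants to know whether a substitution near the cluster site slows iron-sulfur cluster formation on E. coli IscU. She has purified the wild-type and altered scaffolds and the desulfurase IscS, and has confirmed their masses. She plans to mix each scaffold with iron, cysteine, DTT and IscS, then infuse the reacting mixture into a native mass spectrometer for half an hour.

**1. Why is the customary ammonium acetate unsuitable?**

The spray solution is also her reaction medium, and acetate inhibits IscS-driven assembly. Slow sulfur delivery could make both scaffolds look alike.

**2. What should replace it?**

She should use deoxygenated 200 mM ammonium formate at pH 8.0.

**3. What must she measure before interpreting the kinetics?**

Formate is partly inhibitory too. She should follow assembly anaerobically at 456 nm in formate and in Tris/NaCl, estimate inhibition from the ratio of initial slopes, and confirm that the scaffolds rank alike in both.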